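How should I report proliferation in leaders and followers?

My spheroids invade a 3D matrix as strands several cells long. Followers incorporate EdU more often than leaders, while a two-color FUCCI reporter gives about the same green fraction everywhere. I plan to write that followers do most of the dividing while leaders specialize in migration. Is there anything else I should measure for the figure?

Measure mitosis before you write that. Position exchange in strands can depend on cycle phase, with cells copying DNA as followers and advancing in G2. Leaders may then divide most often despite taking up the least EdU. FUCCI green covers both S and G2, so opposing gradients could produce your flat profile.

1. At every rank from the tip, score S by EdU, M by phospho-histone H3, G2 by cytoplasmic cyclin B1 without phospho-histone H3, and cycling cells by Ki-67.
2. Plot G2/S and M/Ki-67 beside the raw fractions. Stationary cells with uniform phase lengths give level ratios, whereas forward drift raises them near the tip. The raw M fraction predicts divisions per cell.
3. Vary the EdU pulse between 15 and 120 minutes, with no chase. Labeled G2 cells have just left S, and drift puts the older, unlabeled ones farther forward.
4. Count live divisions per cell-hour by position, which excludes leaders merely lingering in mitosis.

Labs disagree on how general this effect is, so let that last check decide your wording.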